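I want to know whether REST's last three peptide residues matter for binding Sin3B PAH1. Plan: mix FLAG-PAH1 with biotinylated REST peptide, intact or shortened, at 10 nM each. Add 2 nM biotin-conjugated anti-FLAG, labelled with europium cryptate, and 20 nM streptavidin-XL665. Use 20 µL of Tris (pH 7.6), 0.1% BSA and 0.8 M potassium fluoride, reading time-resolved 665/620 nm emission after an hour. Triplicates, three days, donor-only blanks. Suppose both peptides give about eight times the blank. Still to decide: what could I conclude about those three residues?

You could conclude nothing about those three residues, because this mixture should give a strong signal whether or not either peptide binds PAH1.

The trouble is the biotin on the anti-FLAG antibody. That antibody carries the europium donor, and streptavidin carries the XL665 acceptor, so the two will bind each other directly and come close enough for energy transfer. Could the biotinylated peptide block this by filling the streptavidin first? There is too little of it. Streptavidin at 20 nM offers up to 80 nM of biotin sites, and the peptide occupies only 10 nM. Even if labelling has cost some sites, plenty remain to capture 2 nM antibody, and that binding is essentially irreversible over an hour.

The donor-only blank cannot reveal this, since it contains no acceptor. Eight times the blank with both peptides is just what the antibody–streptavidin complex could produce alone, and any real difference between them could be buried under it. Triplicates on three days would simply reproduce the artefact.

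To confirm this, mix the antibody and streptavidin-XL665 without PAH1 or peptide. I would expect much the same signal as in the complete wells.

Then replace the antibody with a europium cryptate anti-FLAG that has no biotin. Measure background in wells containing both detection reagents, omitting PAH1 or peptide in turn, and check that excess non-biotinylated intact peptide competes the signal away. Titrate the binding partners too, as 10 nM may give little complex once the false signal is gone.

With that working, compare non-biotinylated intact and shortened peptides as competitors across a range of concentrations. A higher IC50 for the shortened peptide would mean that the three residues contribute to binding, while matching curves would mean that they add little under these conditions.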